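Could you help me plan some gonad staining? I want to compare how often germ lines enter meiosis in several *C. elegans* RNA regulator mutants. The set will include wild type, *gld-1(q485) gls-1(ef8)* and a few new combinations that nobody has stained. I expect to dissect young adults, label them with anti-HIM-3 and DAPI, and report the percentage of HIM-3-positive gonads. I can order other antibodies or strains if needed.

Change the scoring before you begin. In *gld-1 gls-1*, germ cells enter meiosis without detectable HIM-3, for reasons that remain unknown. Your percentage would suggest a block in a strain where essentially every germ line enters. Score it by phosphorylated SUN-1 (pSUN-1), REC-8 and nuclear shape.

1. Add *gld-3 nos-3* as a negative control and confirm that it lacks meiotic marker staining. Avoid *gld-2 gld-1*, since roughly two thirds of its germ lines enter meiosis.

2. Grow everything at 20°C and dissect 24 hours after mid-L4.

3. Stain *gld-1 gls-1* and the controls with DAPI, phospho-specific anti-pSUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20. Use anti-GLH-2 at 1:200 for penetration and secondary antibodies at 1:500. Adjust these dilutions to your antibodies as needed.

4. Follow each gonad from its distal tip until nucleoplasmic REC-8 weakens and crescent-shaped nuclei appear. REC-8 does not have to disappear. Record entry if a zone of pSUN-1-positive nuclei accompanies the change, disregarding isolated positives.

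5. Record a block only if nucleoplasmic REC-8 persists throughout and both meiotic morphology and marker staining are absent.

6. Stain each new genotype beside wild type with REC-8, DAPI and anti-HIM-3 at 1:200. Include pSUN-1 from the outset for any that carry both *gld-1* and *gls-1* mutations, as HIM-3 may be uninformative there too.

7. Keep the usual panel wherever REC-8, HIM-3 and DAPI agree. If wild type lacks HIM-3, fix the staining. If only the mutant lacks it despite reduced REC-8 and crescents, confirm penetration and stain pSUN-1. A positive zone means entry. Otherwise, leave the call open and try another marker.

Report the percentage of germ lines entering meiosis for each genotype, and name the markers behind each figure.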